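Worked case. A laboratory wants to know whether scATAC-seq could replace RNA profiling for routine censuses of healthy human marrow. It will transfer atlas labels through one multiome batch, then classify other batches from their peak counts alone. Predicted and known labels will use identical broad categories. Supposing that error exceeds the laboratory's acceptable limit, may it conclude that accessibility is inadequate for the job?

Inconsistent naming often inflates such errors, but the shared categories exclude that here. More relevant is that an entire assay is being judged through one representation, in which most variables go unobserved in each cell. Information scattered so thinly can be present and still be hard for a model to use. A poor score from peaks could therefore understate what accessibility offers, and lead the laboratory to abandon a workable method.

For broad marrow types, gene activity can yield lower error, even with a bridge that needs no common features. Reduced sparsity probably compensates for the missing distal enhancers.

The laboratory should count fragments within each gene body plus 2 kb upstream, normalize bridge and query alike, and repeat the transfer with this as the bridge's ATAC modality. It should rotate the bridge through all batches, calculate the mean of the per-type misclassification rates for both inputs, and hold the better result against its limit.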